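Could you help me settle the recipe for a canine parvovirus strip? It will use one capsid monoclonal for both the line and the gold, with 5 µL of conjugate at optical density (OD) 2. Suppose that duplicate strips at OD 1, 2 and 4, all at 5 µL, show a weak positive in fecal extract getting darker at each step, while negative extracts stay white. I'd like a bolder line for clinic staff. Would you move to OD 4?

Yes, I would. Using one monoclonal twice can make a line fade as conjugate increases, as happens in lumpy skin disease virus strips. Different labs see different directions with such designs, which is why each strip needs checking at half, current and double OD. The readings you describe are that very check, done at a fixed volume in real matrix. A weak positive that strengthens at each step, beside clean negatives, is the result that justifies more gold.

Prepare the conjugate at OD 4 with the antibody loading unchanged, and keep dispensing 5 µL. Hold the membrane, buffer and reading time steady so that the recipe matches the one behind those readings. Then do the ordinary confirmation for a revised formulation: dilute antigen serially in negative fecal extract, and run it in duplicate with blanks. Use that series for any detection limit you quote.

There is no reason here to cut the conjugate or hold up the work. Write 5 µL at OD 4 into the recipe.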